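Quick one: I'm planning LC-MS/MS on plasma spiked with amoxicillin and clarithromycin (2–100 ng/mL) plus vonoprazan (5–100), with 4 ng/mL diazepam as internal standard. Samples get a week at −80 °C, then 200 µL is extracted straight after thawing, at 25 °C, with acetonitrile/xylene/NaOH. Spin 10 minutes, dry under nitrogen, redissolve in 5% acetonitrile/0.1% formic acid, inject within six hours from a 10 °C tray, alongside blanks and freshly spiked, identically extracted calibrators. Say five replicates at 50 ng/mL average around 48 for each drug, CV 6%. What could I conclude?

I am comparing stored samples with freshly spiked calibrators, so any loss during freezing, storage or thawing should show up directly. Amoxicillin is the most vulnerable drug, but a week at −80 °C with immediate extraction should cost little. A mean of 48 is 96% of nominal, and a 6% CV across five replicates gives a rough 95% interval of 89–103%, within the usual 15% allowance.

Could loss during processing be hidden? Sodium hydroxide can open amoxicillin's lactam ring, and its charged form partitions poorly into xylene, so its absolute recovery may be low. Clarithromycin can also degrade in acid, though six hours at 10 °C in dilute formic acid is fairly mild. The calibrators share these steps, so consistent losses cancel, and seriously erratic losses would be hard to reconcile with that CV. Neither is likely to disguise a storage loss.

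I would conclude that all three drugs are acceptably stable at 50 ng/mL through one week at −80 °C and one thaw, and are measured with acceptable accuracy and precision under this workflow. The 96% describes agreement with fresh calibrators, so absolute extraction recovery and performance at the bottom of the range remain separate measurements.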